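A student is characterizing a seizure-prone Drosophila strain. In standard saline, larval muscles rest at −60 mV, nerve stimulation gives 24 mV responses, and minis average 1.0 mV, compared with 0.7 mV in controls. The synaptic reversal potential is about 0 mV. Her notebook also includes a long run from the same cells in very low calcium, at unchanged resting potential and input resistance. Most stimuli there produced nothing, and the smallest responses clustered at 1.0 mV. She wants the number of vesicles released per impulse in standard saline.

**1. Most people would start by dividing the evoked response by the mean mini. When does that go wrong?**

It goes wrong when minis contain more than one vesicle, as probably happens at some hyperexcitable synapses even after tetrodotoxin or calcium removal has eliminated giant events. The denominator is then too large and release is underestimated. Quantal size must instead come from the first evoked peak under conditions where most stimuli fail.

**2. Does that concern apply to this strain?**

It does not. When failures predominate, the smallest evoked responses represent single vesicles, and hers cluster at 1.0 mV, just like the minis. The strain has larger quanta than the controls, so its mean mini is a sound measure of one vesicle.

**3. What should she report?**

She should use the ordinary ratio with the usual approximate correction for nonlinear summation. The driving force is 60 mV, so quantal content is 24/[1.0 × (1 − 24/60)], or about 40 vesicles per impulse. No further recordings are needed to establish the denominator.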